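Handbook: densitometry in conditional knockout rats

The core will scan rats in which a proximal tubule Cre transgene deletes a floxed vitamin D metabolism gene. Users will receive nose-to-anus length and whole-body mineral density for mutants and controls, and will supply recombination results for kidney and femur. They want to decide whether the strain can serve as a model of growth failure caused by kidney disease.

1. Request separate spinal excision PCR from Cre-positive flox/+ rats and Cre-negative controls. In γGT-Cre Fgfr1 mice, spine gives a signal, on scant evidence, that long bone misses.
2. Inspect all tails and radiograph all spines, including Cre-only controls. Those mice often have unexplained malformations, and whether rats do needs checking.
3. If spines are positive or malformed, label length and whole-body density potentially confounded, because these measures include the vertebral column. Defer accepting the strain as a model of renal growth failure.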